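Dear student,

To estimate what hydroponic plants absorb, growers measure what leaves the nutrient solution. For manganese, this can give double the true uptake. Much of it never enters the plants, possibly because it precipitates or microbes oxidise it, so the tissue itself must be analysed. A total with several causes flatters whichever one we name it after.

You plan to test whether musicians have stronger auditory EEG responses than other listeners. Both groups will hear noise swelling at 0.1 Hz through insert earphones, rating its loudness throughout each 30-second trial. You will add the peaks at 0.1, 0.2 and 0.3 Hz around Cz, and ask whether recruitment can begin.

Not quite, because your total also has a second source, and will credit it to the first. Hearing corresponds to uptake, and rating to the manganese lost elsewhere. Musicians who simply track more diligently could appear to have more responsive hearing.

Unlike the grower, you can separate the contributions by frequency, since rating happens to boost the harmonics while barely touching the fundamental. Score 0.1 Hz alone, admitting a harmonic only if it survives added runs without rating. Before scoring, filter out the brief responses that each swell triggers, identically in all conditions. Then confirm that scores exceed zero and that phases agree across trials better than chance. Slow sound may fail these tests, in which case report no reliable response.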